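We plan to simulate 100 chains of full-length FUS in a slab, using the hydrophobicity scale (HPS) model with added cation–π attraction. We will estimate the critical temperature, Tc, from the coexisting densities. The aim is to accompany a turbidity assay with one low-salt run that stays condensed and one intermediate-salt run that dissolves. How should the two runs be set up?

The usual approach is to keep the standard Coulomb term and shorten its screening length, but this weakens an interaction that barely affects Tc. In this model of FUS, Tc is statistically unchanged when the term is deleted, and even doubling it does little. Real FUS condensates, however, dissolve above about 125 mM KCl.

To get a response, rebuild the low-salt reference first. Use U = U_HPS + U_cation–π + χU_DH, where U_DH is the Debye–Hückel Coulomb energy, and set χ = 4. Change only the prefactor, keeping the screening length at its low-salt value. Expect Tc to rise by about 4%.

Do not remove the cation–π attraction in an attempt to expose the charges. Without it, the prion-like domain wrongly has a higher Tc than the whole protein.

The fourfold weight is empirical, and χ has no calibrated conversion to KCl concentration, so label the runs by χ. Run both at a model temperature of 400 K, just below the reference Tc, with χ = 4 for the condensed state and χ = 2 for the dissolved one.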